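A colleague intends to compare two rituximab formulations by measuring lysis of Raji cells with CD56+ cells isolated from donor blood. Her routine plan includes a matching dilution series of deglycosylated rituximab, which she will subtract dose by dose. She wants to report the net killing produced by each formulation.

She should subtract each donor's lysis with effectors and targets alone. Deglycosylated trastuzumab can trigger primary CD56+ cells to kill HER2-rich targets at high doses. That is not established for rituximab, but if her lot behaves similarly, her calculation will undervalue both formulations.

She should still titrate it beside the parent through her highest dose in about three donors, adding effector-free wells to check that any lysis requires effectors. I would approve the plan with the new baseline, accepting the lot as a negative control only where it matches that baseline in every donor while rituximab kills.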